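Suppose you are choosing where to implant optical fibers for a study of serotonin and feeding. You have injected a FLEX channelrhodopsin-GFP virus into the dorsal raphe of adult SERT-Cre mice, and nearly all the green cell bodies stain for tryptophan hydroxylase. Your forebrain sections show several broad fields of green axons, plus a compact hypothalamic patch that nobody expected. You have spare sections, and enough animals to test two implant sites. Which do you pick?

Before you pick, find out whose axons those are. Even FLEX vectors can express without Cre, and most dorsal raphe neurons are not serotonergic. If a few stray cells project to one place, you could spend a year stimulating the wrong pathway. Counting cell bodies cannot exclude that.

So stain spare sections from every candidate site for GFP, the serotonin transporter SERT, and serotonin, in separate colors. Take confocal stacks with a 63×/1.4 objective and a one Airy unit pinhole. Accept a green axon only when SERT or serotonin follows it through successive planes, since unrelated fibers cross by chance. For each site in each mouse, divide colabeled GFP length by total GFP length. Call the rest unconfirmed, because real serotonin axons can stain faintly.

How much trouble should you expect? Allow for roughly one to ten stray axons per hundred, though that comes mainly from lox-stop-lox vectors, and nobody should assume it fits their FLEX stock. Your own ratios will tell you. Then choose among the confirmed fields, looking hardest at that surprising patch.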